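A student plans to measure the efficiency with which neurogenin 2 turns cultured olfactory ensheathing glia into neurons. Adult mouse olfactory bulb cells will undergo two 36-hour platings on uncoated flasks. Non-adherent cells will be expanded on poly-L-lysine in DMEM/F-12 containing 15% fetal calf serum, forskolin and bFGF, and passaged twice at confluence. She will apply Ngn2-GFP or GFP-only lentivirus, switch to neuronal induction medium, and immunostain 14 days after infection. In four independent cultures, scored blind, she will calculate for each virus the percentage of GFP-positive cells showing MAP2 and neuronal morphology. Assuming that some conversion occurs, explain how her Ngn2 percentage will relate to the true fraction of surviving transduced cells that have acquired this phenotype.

I'll start in the bulb, which contains neurons and a steady supply of neuroblasts as well as ensheathing glia. Could those reach the final count and pass as converted cells? The uncoated flasks mainly remove fibroblasts and astrocytes, so some could travel on in the supernatant. But adult neurons survive dissociation poorly and don't divide, and neuroblasts are poorly maintained through expansion in 15% serum and two passages, while the glia multiply. To distort the result, survivors would have to make up a share of infected cells comparable to the converted share. I expect only traces, and the GFP-only cultures would reveal them, along with any neuron-like appearance caused by the induction medium.

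Next I follow the cells through infection and the fortnight afterwards. Uninfected cells stay dark and enter neither numerator nor denominator, so infection efficiency drops out. Some infected cells die, and converting cells stop dividing while others may continue and pass on GFP. That would matter if she wanted neurons per cell originally infected. Her target, though, is the fraction among surviving transduced cells, which is the population present on day 14.

Finally I ask what gets left behind at staining. Neurons could wash off preferentially or become too dim to score as GFP-positive. As a rough illustration, selectively losing one neuron in ten would turn a true 50% into 47%. A serious error needs much heavier selective loss, which nothing here suggests with ordinary gentle fixation and an integrated reporter. Requiring MAP2 as well as shape also guards against counting naturally spindly glia.

I therefore expect her Ngn2 percentage to approximate the true fraction well, without a substantial bias in either direction. The GFP-only value should be near zero, and the excess over it is attributable to Ngn2. It measures acquisition of MAP2 and neuronal morphology among day-14 survivors, as she intends.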